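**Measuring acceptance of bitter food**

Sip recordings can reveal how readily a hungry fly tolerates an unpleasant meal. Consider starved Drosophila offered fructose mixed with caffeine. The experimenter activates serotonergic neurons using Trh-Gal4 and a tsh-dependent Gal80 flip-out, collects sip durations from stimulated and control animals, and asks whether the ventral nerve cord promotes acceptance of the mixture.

The cross alone cannot establish location. Besides cord neurons, it can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain cells. The former resemble sugar-responsive neurons in position and could influence sipping, although their contribution with this mixture is unknown.

Count both clusters in several flies of the tested genotype, co-stained for effector and serotonin. Ascribe longer sips to all three groups until they are separated. To separate them, drive SEL cells selectively, or abolish brain expression, confirm its loss and retest. Only persistence in that last test implicates the cord.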